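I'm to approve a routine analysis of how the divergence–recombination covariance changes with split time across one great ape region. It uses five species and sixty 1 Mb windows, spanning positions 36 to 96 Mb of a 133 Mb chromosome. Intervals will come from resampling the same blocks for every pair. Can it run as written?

Pairs that share ancestry aren't independent, but the joint resampling already allows for that.

Could a single covariance be burying one kind of window under another? In Fabry mouse kidney, summing treatment-resistant and responsive lipids obscures differences between therapies. On ape chromosomes, heavily recombining, rapidly diverging ends can go further, making a negative, falling interior relationship look positive and rising. The evidence is mixed, so that needs checking whenever ends are included.

These coordinates, however, stop at least 36 Mb from either tip. Every window is already in the middle half, so there are no ends to do the masking. I'll approve it unchanged: use all sixty windows, plot covariance against split time, and report the slope for this region.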